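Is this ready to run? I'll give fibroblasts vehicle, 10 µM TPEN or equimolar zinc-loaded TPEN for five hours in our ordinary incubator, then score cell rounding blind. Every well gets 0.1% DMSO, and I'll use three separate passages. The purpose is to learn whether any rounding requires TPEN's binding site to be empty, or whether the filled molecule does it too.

Solvent damage is the usual worry, but your matched DMSO covers it.

The design does resemble those in which a blocker's second target gets mistaken for its first. Aminooxyacetate, for instance, is used to suppress bacterial sulfide production but can raise output, probably by also inhibiting related enzymes that consume sulfide. Likewise, TPEN will probably pull copper from your cells, since oxygen traps it on the chelator as Cu(II), and zinc loading will block that too.

This produces a wrong answer only when someone uses the rescue to name a metal. You are asking whether an empty site is required, and the answer is the same whichever metal would have filled it.

Run the three groups as planned. Rounding with free TPEN alone would show that unoccupied chelator is needed, while similar rounding with both forms would point to an action unrelated to metal removal.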